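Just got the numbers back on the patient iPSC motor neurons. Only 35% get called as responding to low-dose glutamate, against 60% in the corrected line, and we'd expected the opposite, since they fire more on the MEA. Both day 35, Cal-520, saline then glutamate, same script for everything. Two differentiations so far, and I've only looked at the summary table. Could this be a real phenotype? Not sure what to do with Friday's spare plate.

It could be real, but I'd first suspect that the script is undercounting the more active line. If it sets the cutoff from baseline or saline variability, spontaneous transients or responses to the saline addition itself give the patient cells a higher bar to clear. Higher resting calcium would also shrink their ΔF/F with Cal-520. Either way, the same script can treat the two lines differently, and your MEA result makes that quite plausible.

Before Friday, compare the actual cutoffs between lines and look at 20 or 30 patient nonresponder traces from each differentiation. If you see busy baselines or saline responses followed by clear glutamate rises, rescore both lines, taking F0 from quiet frames. Use each well's saline mean plus three SDs, capped at one fixed ceiling above the noise in quiet corrected wells and below clear responses. This needs a gap between noise and responses, so check that the result holds as you vary the ceiling. Report cells exceeding it with saline separately, and compare the lines with and without them, since they can inflate the glutamate count. Also compare the area under the curve over equal saline and glutamate windows in all cells, which needs no responder call. If the traces are flat, check that those ROIs are healthy neurons, since extra progenitors or dying cells would lower the percentage too.

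I'd use the spare plate to separate firing from glutamate sensitivity. Assuming it has both lines, run each with and without 1 µM TTX, added about ten minutes beforehand, with at least three wells per condition in interleaved order. Record two to three minutes of baseline, then gently add saline, your usual low dose, 100 µM glutamate and finally 50 mM KCl, washing and allowing recovery between stimuli. Match the time since feeding, because a medium change alters activity. TTX may shrink responses in both lines, so compare them within each condition.

If the gap closes with rescoring, it was the analysis, and if it closes only in TTX, ongoing activity is the likely source. A gap confined to the low dose in TTX suggests reduced sensitivity, while one at both doses with normal KCl suggests fewer functional or calcium-permeable receptors. Weak KCl responses point to maturity or health. Fix the plate afterward for ISL1 or HB9 staining, and get a third differentiation before calling it a phenotype.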